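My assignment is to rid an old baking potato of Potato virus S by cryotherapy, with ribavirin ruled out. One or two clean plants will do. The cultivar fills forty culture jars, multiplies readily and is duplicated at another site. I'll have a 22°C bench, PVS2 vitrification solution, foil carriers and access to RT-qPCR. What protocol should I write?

The obvious fear is losing an old cultivar in liquid nitrogen, but with forty jars and a duplicate elsewhere I can spend tips freely.

What matters more is how I decide that a protective step is working, when the purpose of the whole exercise is selective destruction. If I tune the protection for maximum survival, I probably extend it to the cells I want gone. Here that step is the PVS2 soak, and those cells are the infected ones bordering the meristem. A protocol with excellent recovery would simply hand me the infected cultivar again.

My instinct is to shorten the soak so that ice does more damage, but that is known to reduce regrowth while leaving virus S in place. Overshooting moderately fails too. Clean plants emerge when the soak is so prolonged that about 3–5% of tips regrow, provided that freezing follows. Perhaps chemical and osmotic injury add to the cold, though this is unproven and the successes are few.

I'll therefore pilot 120, 135 and 150 minutes on sucrose-precultured 1 mm tips, each followed by an hour in nitrogen. I'll choose by organized shoots, since over 40% can remain alive when only 3% regrow. At perhaps one clean plant per 60 tips, I need about 180 for a 95% chance of any, so I'll cut 270. Every regenerant gets RT-qPCR after three months, and every negative gets it again after three months in the greenhouse.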